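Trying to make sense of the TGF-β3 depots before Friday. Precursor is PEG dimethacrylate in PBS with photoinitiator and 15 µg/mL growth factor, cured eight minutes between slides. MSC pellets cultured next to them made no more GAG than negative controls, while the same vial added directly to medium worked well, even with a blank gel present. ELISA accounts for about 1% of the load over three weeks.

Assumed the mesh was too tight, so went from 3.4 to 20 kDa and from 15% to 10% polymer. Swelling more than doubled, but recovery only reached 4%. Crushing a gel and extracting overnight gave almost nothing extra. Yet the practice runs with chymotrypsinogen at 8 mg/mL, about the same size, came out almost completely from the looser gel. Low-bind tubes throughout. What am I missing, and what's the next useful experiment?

The likeliest explanation is that radicals during curing are grafting TGF-β3 to the network or damaging it, so try loading after the cure. Your practice protein was over 500 times more concentrated, which would hide this: losing 15 µg/mL is 0.2% of the chymotrypsinogen but all of your growth factor.

That also explains why loosening the mesh and crushing barely helped. The pellets suggest it isn't just an ELISA problem, and your controls clear the vial and gel toxicity. The runner-up is aggregation or adsorption before curing, because TGF-β3 is sticky and poorly soluble in neutral PBS, and low-bind tubes don't protect it from glass slides.

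For Friday, follow recovery through the process, using 15 µg/mL in duplicate and one ELISA:

- Sample complete, uncured precursor before and after eight minutes between slides in the dark. Low recovery before points to solubility, and a further drop points to glass.
- Expose protein without polymer, with and without initiator, alongside a dark control. Loss requiring both light and initiator points to radical damage, although good recovery doesn't exclude grafting.
- Cure the looser gel, then crush and extract overnight in buffer containing BSA. Good recovery before curing but little afterwards implicates the cure.
- Spike a crushed blank gel and extract identically, to check that free protein is recoverable.

Dilute everything into the assay range and compare against the same stock.

If the loss precedes curing, keep the stock in 4 mM HCl with BSA, add it last to precursor containing BSA, and cast in polypropylene. If curing is responsible, don't rely on BSA for protection. Cure blank gels, wash for five days, sterilise and rinse, then soak in five gel volumes of about 2 µg/mL TGF-β3 with carrier for 24 hours at 37 °C. Plain PEG releases mostly within days, so try copolymerising 5% 3-sulfopropyl acrylate, whose negative charge can hold positively charged proteins for weeks. TGF-β3 may bind differently, so measure release and uptake, using a gel-free soak as a control. Radical-free PEG vinyl sulfone with PEG thiol is the fallback.

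Before another three-week pellet run, check the released material for SMAD2 phosphorylation after an hour on MSCs, and confirm the depot can supply roughly 10 ng/mL per medium change.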